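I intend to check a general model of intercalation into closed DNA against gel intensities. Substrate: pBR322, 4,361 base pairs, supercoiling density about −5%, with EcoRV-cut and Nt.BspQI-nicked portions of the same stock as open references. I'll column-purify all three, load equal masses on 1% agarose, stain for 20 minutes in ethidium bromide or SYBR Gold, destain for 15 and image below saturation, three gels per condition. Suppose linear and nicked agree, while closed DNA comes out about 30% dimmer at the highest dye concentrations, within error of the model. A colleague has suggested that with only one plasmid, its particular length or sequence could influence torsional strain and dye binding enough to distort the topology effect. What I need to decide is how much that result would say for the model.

The result would be good quantitative support for the model, and using one plasmid does not materially weaken it.

All three forms come from the same stock, so length and sequence are identical and any dye preference for particular bases largely cancels in the ratio. Agreement between linear and nicked DNA also argues against an effect of free ends or band position, leaving covalent closure as the relevant difference.

The torsional penalty depends on unwinding per base pair, and becomes essentially independent of length above roughly 2,000 base pairs. pBR322 is comfortably beyond that. Sequence could matter if a large fraction of the molecule absorbed strain by changing structure, but cruciforms and Z-DNA involve short stretches and are favoured by negative supercoiling. At high dye concentrations, the original 20 or so negative supercoils have been removed, and further intercalation builds positive strain. That opposes binding and explains the dimmer closed band.

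I would report the 30% deficit, with its error across gels, as agreeing with the model for both dyes under these conditions. A second plasmid is not needed for that conclusion.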